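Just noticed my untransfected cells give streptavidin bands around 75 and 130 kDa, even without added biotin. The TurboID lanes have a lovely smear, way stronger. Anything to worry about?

No, those bands are normal. They are endogenous carboxylases that carry biotin as a covalently attached cofactor, and ordinary medium and serum supply enough biotin to keep them loaded. In mammalian cells, the band near 130 kDa is pyruvate carboxylase, and the one near 75 kDa is the alpha subunits of propionyl-CoA carboxylase and methylcrotonyl-CoA carboxylase, which sometimes resolve as a doublet. You may also see acetyl-CoA carboxylase at about 265 kDa.

A much stronger smear in the TurboID lanes is just what you want, so carry on. The endogenous bands are even useful, because they confirm that transfer and detection worked in your negative lanes.

If you are heading for a pulldown, a few things will help:

1. Keep the untransfected control, and add TurboID without your bait, targeted to the same compartment and expressed at a similar level. That accounts for bystander labelling, which the smear alone can't distinguish from labelling of real neighbours.

2. Wash the cells several times in cold PBS before lysis, since leftover free biotin competes for the streptavidin beads.

3. Expect the carboxylases to be prominent in the mass spectrometry results from every sample. They normally drop out when you compare against the controls.

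4. If a candidate runs near 75 or 130 kDa, probe the eluate with an antibody against it, because streptavidin won't separate it from the endogenous band.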